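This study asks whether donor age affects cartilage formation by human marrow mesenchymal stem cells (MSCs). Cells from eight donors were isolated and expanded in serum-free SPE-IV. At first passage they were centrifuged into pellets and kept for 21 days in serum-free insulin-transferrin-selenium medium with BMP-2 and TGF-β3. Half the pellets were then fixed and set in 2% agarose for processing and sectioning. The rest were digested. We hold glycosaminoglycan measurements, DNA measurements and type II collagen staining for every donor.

These data arise from cells that spend three weeks packed together, depositing matrix around themselves. Glycosaminoglycan reflects accumulated matrix, and DNA approximates the number of cells remaining.

Survival would complicate the interpretation if the MSCs had been dispersed in agarose during induction. In that setting, serum-free-expanded marrow MSCs can die in a medium that suits pellets, and retaining 5% expansion medium is a working precaution. Here, agarose was introduced only after fixation. The living cells were always in pellets, so the standard medium was appropriate and the usual analysis applies.

1. We will divide glycosaminoglycan by DNA for each digested pellet and also report both quantities separately.
2. We will average replicate pellets within each donor, treating the donor as the experimental unit.
3. We will regress the donor means on age and report the slope with its 95% confidence interval.
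4. We will score collagen staining blind to age as supporting evidence.

With eight donors, a wide interval spanning zero will be reported as inconclusive.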